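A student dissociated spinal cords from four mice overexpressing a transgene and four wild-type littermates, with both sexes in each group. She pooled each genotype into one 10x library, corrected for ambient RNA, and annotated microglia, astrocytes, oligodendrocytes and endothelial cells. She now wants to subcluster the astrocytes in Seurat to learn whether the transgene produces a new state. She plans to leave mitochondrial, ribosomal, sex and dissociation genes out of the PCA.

**Question 1. What is missing from her exclusion list?**

She should add Cmss1, Cdk8, Gm42418 and Malat1, checking the symbols against her annotation. Cmss1 and Cdk8 look like ordinary protein-coding genes, but they can rise throughout one library, even after ambient correction. With one library per genotype, that can create an apparently transgenic subcluster. She should also consider excluding the overexpressed gene and its pseudogenes, which can separate cells by genotype alone.

**Question 2. How can she find and handle similar genes that no list includes?**

Before subsetting, she should compare the libraries within each of her four cell types. She can start by flagging genes whose absolute log2 fold change exceeds 1, in the same direction, in all four. A few unrelated genes moving in such different cells suggest an artifact. A coherent program, such as an interferon response, may be real and should stay.

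She then combines her extended list and the reviewed suspects in `exclude`, and runs this before scaling and PCA. All counts are retained.

```r
astro <- FindVariableFeatures(astro, nfeatures = 3000)
VariableFeatures(astro) <- head(setdiff(VariableFeatures(astro), exclude), 2000)
```

**Question 3. When should she believe a new state?**

The evidence for these genes is observational, and some datasets are unaffected, so she should cluster with and without the exclusions and compare loadings, markers and library composition. A real state should persist with coherent markers. The excluded genes also remain suspect in differential expression.

Using Xist and Y-linked counts, she should check that each genotype-specific cluster contains both sexes. A cluster from one sex in one library, with Cdkn1a and Fkbp5 also raised in another cell type, may reflect one stressed animal. She can consider removing those cells and must report it if she does. Only replicate libraries can firmly distinguish genotype from batch.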